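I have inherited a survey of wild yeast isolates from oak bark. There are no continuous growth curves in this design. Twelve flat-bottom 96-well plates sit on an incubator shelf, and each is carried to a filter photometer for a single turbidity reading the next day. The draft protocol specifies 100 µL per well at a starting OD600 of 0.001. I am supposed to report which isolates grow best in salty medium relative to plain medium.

My first thought is that roughly a thousand founders should keep replicates within 3%. But these cells will sit undisturbed, budding into separate patches, and the photometer will sample only some of them. Changing the instrument does not remove that dependence on position. With just one reading, I could easily mistake a lucky patch for salt tolerance.

I need confluent growth across each floor. I will raise the log-phase inoculum to about 0.01, as measured in a cuvette, and the volume to 200 µL to discourage mounding. That means 100 µL of cells at 0.02 plus 100 µL of medium with double-strength salt, gently pipetted three to six times.

I don't know how large the error is on this photometer. I will first try several densities, four wells each, with extra readings through the day, and keep the lowest giving matching time courses and even lawns.

Before dividing each isolate's salt reading by its own control, I will check the bottoms, especially in salt. Wherever I find distinct colonies, I will repeat with more cells.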